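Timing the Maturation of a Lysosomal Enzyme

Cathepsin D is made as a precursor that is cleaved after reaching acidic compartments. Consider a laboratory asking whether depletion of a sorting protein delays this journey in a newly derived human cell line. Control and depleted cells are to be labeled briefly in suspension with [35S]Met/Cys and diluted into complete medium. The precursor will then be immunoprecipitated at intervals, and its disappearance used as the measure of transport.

Precursor loss reports transport only once the cells have stopped making labeled precursor. Dilution usually achieves this, but it is not guaranteed to. In some VSG-expressing procyclic trypanosome RNAi lines, incorporation persists for up to 30 minutes. Fresh label replaces departing protein, the starting value understates the labeled population, and transport appears too slow. The evidence is narrow and does not establish that human cells behave this way, but a short pilot settles the matter for an unfamiliar line.

Begin by chasing control and depleted cells with and without cycloheximide, collecting samples at 0, 5, 10, 20 and 30 minutes. Recover the enzyme from both cells and medium, and add together the precursor, processed and secreted forms, allowing for labeled residues removed by cleavage. A sustained increase means that labeling has continued. A decrease points to degradation or incomplete recovery. If the total is stable without the inhibitor, use dilution alone.

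Where the total increases, find the smallest cycloheximide concentration that prevents it. A customary starting range is 10–100 µg/mL final, which must be confirmed in the cells concerned. Have the inhibitor in the warmed medium before the pulse ends. After about 15 minutes of labeling, add nine volumes, mix, and put the first sample straight on ice. Handle both cultures identically. This is preferable to rescaling the curve to its highest point, by which time some precursor has already moved on.

For the measurement itself, follow three biological replicates for about four hours, adjusting the duration to the protein. The precursor should show no initial rise, and its products should build up as it fades. Where decay is exponential, fit the remaining fraction to F(t) = exp(−kt) and give ln(2)/k with a confidence interval. This half-time combines delivery, cleavage and any secretion, and it is poorly determined if it exceeds the chase.

Finally, arresting translation may itself change trafficking. Compare the later decay rates in treated and untreated cells, and be careful when setting the result beside drug-free values.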